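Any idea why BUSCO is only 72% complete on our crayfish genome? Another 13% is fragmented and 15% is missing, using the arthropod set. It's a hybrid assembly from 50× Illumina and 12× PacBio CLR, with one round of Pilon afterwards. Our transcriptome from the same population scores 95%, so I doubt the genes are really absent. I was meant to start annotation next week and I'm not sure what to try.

Most likely the genes are split across contigs, since crayfish have large, repetitive genomes with long introns that 12× CLR often cannot bridge. Next come leftover indels, because one Pilon round rarely cleans up CLR sequence and frameshifts disrupt gene prediction. The third possibility is that the assembler dropped regions with few long reads.

You can separate these in about a day. Take the transcripts for BUSCOs that are complete in the transcriptome but fragmented or missing in the genome, align them with minimap2 -x splice, raising -G to 500k, and inspect a few dozen in IGV. Also rerun a current BUSCO with miniprot, or compleasm, as older predictors can miss long genes that are intact.

If transcripts span several contigs or run off the ends, scaffold with the PacBio reads using LRScaf, then with paired RNA-seq using P_RNA_scaffolder, and fill gaps with TGS-GapCloser. Run purge_dups first if duplication is high, because alternative haplotypes obstruct joins.

If they align end to end but with small indels, run two more rounds of Pilon or POLCA, remapping each time and following progress with Merqury. Aim for a QV above 30, ideally nearer 40. Check that your assembler's consensus step actually ran, too, as Pilon struggles with raw CLR sequence.

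If they don't align at all, look for them in an Illumina-only assembly and add back the nonredundant contigs. Should many turn up there, reassembling with MaSuRCA is worthwhile.

If genes stay split or missing and you used DBG2OLC with unfiltered Illumina contigs, try rerunning with only those over about 300 bp and near single-copy depth, since the rest make poor anchors for overlapping long reads. Allow for real half-depth contigs in a heterozygous animal, and compare N50, total length and polished BUSCO, as a gain isn't certain.

I'd delay gene prediction by a week or two, since these fixes change coordinates, but you can build the RepeatModeler library now. Then annotate the softmasked assembly with BRAKER3, using RNA-seq and arthropod proteins. If completeness stalls around 80%, you can still produce a useful draft with the transcriptome supplying the missing genes, but a substantial improvement will probably take 25 to 30× HiFi, ideally from the same animal.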